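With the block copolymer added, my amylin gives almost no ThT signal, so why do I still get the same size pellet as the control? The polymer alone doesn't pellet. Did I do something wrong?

You probably did nothing wrong. My best bet is that the amylin still aggregates, since ThT reports dye binding, whereas a pellet includes anything large enough to sediment. There are three explanations worth considering.

- The polymer may be masking fibrils, possibly by coating them or drawing ThT into micelles, so even abundant fibrils can give little signal. Add it to finished control fibrils at the same final concentration and read within minutes. A rapid drop relative to a buffer addition points to interference, in which case you should measure soluble peptide instead. An unchanged signal doesn't exclude coating during growth.
- The polymer may redirect amylin into amorphous aggregates or fibrils that bind ThT poorly. Negative-stain EM will distinguish the two.
- The polymer may come down with the amylin, even though it stays soluble alone, making a smaller amount of peptide look like a full pellet. Measuring the peptide will reveal this.

Do the addition test first, then compare the supernatants by reversed-phase HPLC against an unspun starting sample. Pellet size is a poor guide to mass, and amylin has no tryptophan, so absorbance at 280 nm is weak. Use low-binding tubes and identical spins, such as 20,000 g for 30 minutes.

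If equally little peptide remains in both supernatants, the polymer isn't preventing aggregation, though it may be changing what forms. Before claiming that it inhibits fibril formation, image both samples at the same time point, plus polymer alone, since its micelles can resemble oligomers. Abundant fibrils with the polymer mean that ThT is under-reporting.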